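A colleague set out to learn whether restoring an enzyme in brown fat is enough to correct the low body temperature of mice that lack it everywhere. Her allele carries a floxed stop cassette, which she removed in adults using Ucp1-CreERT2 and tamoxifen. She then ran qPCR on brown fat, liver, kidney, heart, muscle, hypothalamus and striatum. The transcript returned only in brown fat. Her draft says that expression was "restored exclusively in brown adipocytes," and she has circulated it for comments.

Running qPCR on likely organs is the customary check, but it cannot support "exclusively," because it says nothing about structures left off the list. Ucp1-CreERT2 can recombine in a small fraction of choroid plexus cells while hypothalamus, striatum and peripheral organs appear unaffected. Extra organs or a more sensitive genomic PCR would still miss that site unless it was sampled. In a rescue, a few expressing cells could matter if the enzyme's product travels beyond them.

She should locate recombination first and pick PCR samples afterward. That means breeding this same inducible line to Rosa26-tdTomato and reproducing the age, tamoxifen regimen and housing temperature of the rescue. Cre-negative mice will show background fluorescence, and carriers without tamoxifen will reveal leak. She should inspect organs throughout the body with a fluorescence stereomicroscope and cut sections to identify the labeled cells, including sections through the ventricles with the choroid plexus in place.

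Every fluorescent site should then be dissected separately from rescue animals and tested for excision of her own cassette, which may recombine less readily than the reporter. If the mice undergo cold exposure, she should also assay white fat afterward. Browning activates Ucp1, although excision requires tamoxifen at the same time. Finally, if enzyme restored at an additional site could plausibly raise body temperature, she needs an independent driver or local Cre delivery to confirm the rescue.

Until then, I suggest this wording: "Among the seven tissues assayed, transcript was restored only in brown fat. This line has been reported to activate a reporter in a small fraction of choroid plexus cells, which we did not sample."

Her interpretation may well hold. The line strongly favors brown fat, and the limited, qualitative evidence for choroid plexus labeling does not show that her allele is restored there.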